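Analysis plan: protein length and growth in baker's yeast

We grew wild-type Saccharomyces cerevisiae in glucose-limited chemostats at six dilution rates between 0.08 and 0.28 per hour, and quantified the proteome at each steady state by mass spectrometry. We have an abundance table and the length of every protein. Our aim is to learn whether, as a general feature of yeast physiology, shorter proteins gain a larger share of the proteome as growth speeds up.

We will combine our chemostats with every published wild-type, steady-state yeast dataset covering at least a twofold growth range. One study's slopes often have the wrong sign, which could conceal or invert a length trend. Within each dataset, we will regress each protein's ln(copy fraction) on growth rate, obtaining slope k and standard error SE. Length will be correlated with Σ(k/SE²)/Σ(1/SE²). We will then rebuild these averages from about 100 random subsets of conditions at each of several sizes. A correlation still strengthening at full size will be reported as a probable underestimate.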